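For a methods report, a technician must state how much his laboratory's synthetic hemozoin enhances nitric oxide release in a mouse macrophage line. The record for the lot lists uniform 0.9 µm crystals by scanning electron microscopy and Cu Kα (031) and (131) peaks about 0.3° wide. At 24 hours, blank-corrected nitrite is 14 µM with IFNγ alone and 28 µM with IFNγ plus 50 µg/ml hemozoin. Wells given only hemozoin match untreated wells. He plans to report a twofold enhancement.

**1. When does dosing synthetic hemozoin by weight give an inflated response?**

This happens when rushed, unstirred or overheated synthesis yields aggregates of crystallites around 0.1 µm across. In a mouse macrophage line, these can boost IFNγ-induced nitric oxide about threefold, where the same weight of parasite-sized synthetic crystals boosts it about twofold.

**2. Does that concern apply to this lot?**

It does not. The crystals measure 0.9 µm, within the parasite's range of about 0.5–1 µm. The narrow diffraction peaks agree, since nanocrystals would give widths near 0.8°. He has no reason to remake the material or adjust his numbers.

**3. What should he calculate and report?**

He should divide nitrite with hemozoin plus IFNγ by nitrite with IFNγ alone, giving 28/14 = 2. The hemozoin-only control behaves as expected. He can report a twofold enhancement as planned, with the dose, time, cell line, crystal size and variation among replicates. His claim concerns this synthetic lot, so the measurements in hand answer the question.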